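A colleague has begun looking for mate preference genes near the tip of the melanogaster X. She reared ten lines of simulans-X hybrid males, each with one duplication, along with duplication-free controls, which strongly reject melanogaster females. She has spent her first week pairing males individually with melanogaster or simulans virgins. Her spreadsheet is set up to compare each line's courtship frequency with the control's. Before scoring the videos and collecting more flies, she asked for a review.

Most people would start with the two pure species, as she did. However, a single duplication is unlikely to override every cue that repels these males, so her melanogaster column may contain only zeros even if a segment changes preference.

She should keep melanogaster females for a small check and divide each line evenly between F1 hybrid and simulans females. A pilot should show that controls court F1 females occasionally, while hybrids with a complete melanogaster X favor them over simulans.

The spreadsheet also needs changing. Duplication carriers court much less than controls, possibly because of their markers or the extra DNA, so a departure from the control says little about preference. Each row should instead give the fraction courting F1 females minus the fraction courting simulans females, with a Holm-corrected Fisher's exact test. Candidates are positive lines that stand apart from the rest.

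The approach has a short track record, so she should retest candidates on simulans females treated with 7,11-heptacosadiene or solvent alone. Negative regions remain open, since duplications miss recessive donor alleles.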